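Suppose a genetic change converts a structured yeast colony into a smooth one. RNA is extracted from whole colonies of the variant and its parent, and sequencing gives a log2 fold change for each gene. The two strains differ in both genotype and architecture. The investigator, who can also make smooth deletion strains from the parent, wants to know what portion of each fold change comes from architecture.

Choose a smooth control that largely preserves FLO11 expression, such as cis3Δ, and confirm both traits yourself, because evidence across backgrounds is lacking.

To see why, write each response roughly as shape effect + Flo11-loss effect + other genotype effects. Both flo11Δ and a FLO11-repressing aneuploid contain the first two terms, so their overlap cannot isolate shape. The second term can dominate, reaching many genes, including FLO11's upstream regulators. Preserving FLO11 mostly removes it. What remains, possibly very little, estimates the shape effect plus that control's side effects.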